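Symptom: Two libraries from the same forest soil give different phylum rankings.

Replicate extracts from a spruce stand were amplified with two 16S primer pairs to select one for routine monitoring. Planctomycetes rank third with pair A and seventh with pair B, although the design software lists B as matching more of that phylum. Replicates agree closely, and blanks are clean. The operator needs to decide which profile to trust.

Likely cause: The pairs amplify the community's members unequally. Trusting B for its coverage is unsafe, because database matches do not reliably predict even the direction of error. A mismatched phylum gains reads if it amplifies better than the sample average. A could be too high, B too low, or both.

Action: Quantify Planctomycetes, the dominant phyla, and total bacteria by qPCR in the very extracts you sequenced. Use plasmid curves, and inspect efficiencies and melting curves. For each pair and phylum, calculate R = read fraction × total copies / phylum copies. Flag any R that lies above or below one by more than replicate variation. If several phyla look depleted, look for one inflated phylum displacing them.

Next, set both weighted scores and unweighted mismatch counts beside the results. The unweighted counts may fit better, though support for this is slim.

Resolution: Select on qPCR agreement, together with richness at equal depth, repeatability, and low organelle content. Use shotgun reads to investigate serious disagreements, since the qPCR primers may also be biased.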